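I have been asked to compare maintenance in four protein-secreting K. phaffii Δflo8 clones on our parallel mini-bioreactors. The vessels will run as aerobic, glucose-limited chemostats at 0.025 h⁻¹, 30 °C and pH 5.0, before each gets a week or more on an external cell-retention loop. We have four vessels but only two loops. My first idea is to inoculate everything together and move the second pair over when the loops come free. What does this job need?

The queue is the weak point. My second pair would spend at least an extra week in the chemostat, and I cannot excuse that by saying they have all passed five volume changes. That only tells me the medium has been replaced.

In a secreting Δflo8 strain at this dilution rate, going from 12 to 18 chemostat days nearly doubles maintenance in the retentostat, with poorer viability and biomass yield. I don't know that the size would be the same for my clones on these loops, but I could easily rank them by their place in the queue. Making all four wait equally long could just give me four high values.

So I should work backwards from loop availability. For each pair I will fix the connection date, then inoculate so that it falls after about 12 days of chemostat feeding, or 7.2 volume changes. I will confirm steady state before connecting and log the actual duration. If a loop is late, that run gets analyzed separately. The second pair stays in the freezer until its own start date.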